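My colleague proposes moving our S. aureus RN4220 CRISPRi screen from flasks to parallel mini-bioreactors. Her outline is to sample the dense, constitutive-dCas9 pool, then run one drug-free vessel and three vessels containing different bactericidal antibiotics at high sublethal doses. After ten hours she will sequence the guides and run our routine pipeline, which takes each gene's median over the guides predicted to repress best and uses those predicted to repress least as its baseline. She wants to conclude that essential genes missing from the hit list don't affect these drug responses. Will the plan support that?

Each endpoint count reflects both the cost of a knockdown and its effect on the drug response. With dCas9 always on, strong coding-strand guides impose their cost throughout the run, and many against ribosomal genes are too depleted to score by about nine hours, with or without drug. Template-strand guides repress mildly and persist. For many ribosomal genes, they raise relative fitness under several bactericidal antibiotics.

The plan therefore won't support her conclusion. It would read missing strains as missing effects, and put informative guides into the baseline. She can keep the vessels but should revise the analysis.

1. Split the counts by strand, and inspect the starting sample, the drug-free vessel and each treated vessel together.
2. Build the null from intergenic guides. For every guide, take log2(treated/untreated) on normalized counts, subtract the intergenic median, and judge the result against the intergenic spread.
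3. Keep coding-strand scores wherever counts hold up, as they do for many essential cell wall and division genes.
4. Where an essential gene's coding-strand guides fall below 10 reads in both vessels being compared, score its template-strand guides separately and label them as partial loss-of-function results. This is the change that can recover the hidden hits.
5. Keep the three drugs apart, since one knockdown can protect against one antibiotic and sensitize to another.
6. Plot positive shifts against each guide's cost without drug. A relationship could reflect fewer doublings in the treated vessel or real protection tied to slow growth. The ribosomal shift appears even at similar final densities, so she shouldn't simply dismiss it.
7. Test gains by colony counts on one or two strains carrying those guides, with and without drug, alongside a non-targeting control.

I recommend going ahead with these changes, and listing genes with only a flat template-strand score as unresolved.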